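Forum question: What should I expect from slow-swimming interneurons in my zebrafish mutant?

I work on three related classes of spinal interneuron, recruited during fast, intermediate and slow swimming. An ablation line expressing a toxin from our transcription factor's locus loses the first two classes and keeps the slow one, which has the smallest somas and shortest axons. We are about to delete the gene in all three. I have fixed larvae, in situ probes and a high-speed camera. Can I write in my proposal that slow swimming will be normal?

Best answer: Not yet. A neuron can transcribe a locus too weakly to be killed by the toxin and still make enough of the factor to depend on it.

Use those probes first. Identify slow cells in controls by backfilling or an independent marker, and calculate each cell's mean fluorescence minus background. Mutant larvae will help check probe specificity. Measure the other two classes alongside them.

Suppose signal declines from fast to intermediate to slow, as size does, but remains detectable. You should then predict smaller somas and shorter axons in all three. Already being the smallest doesn't protect the slow cells. Compare matched body segments, confirm class identity, and count neurons to separate shrinkage from loss.

Mutants may well still swim slowly, so film how well they do it, scoring features such as tail-beat regularity. Blaming any deficit on slow cells would take a deletion confined to them.

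This reasoning has thin support, from a single mouse factor, so run a pilot to gauge effect size. If sensitive staining finds no transcript, your original expectation is reasonable.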